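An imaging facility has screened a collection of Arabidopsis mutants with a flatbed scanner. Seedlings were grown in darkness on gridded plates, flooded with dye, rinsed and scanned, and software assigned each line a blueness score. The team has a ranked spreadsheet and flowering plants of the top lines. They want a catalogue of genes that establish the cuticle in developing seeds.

Each score arises from dye crossing a surface that has been through both seed development and rapid seedling elongation. A fault in either period gives blue pixels, and no scanner can tell them apart. The ranking thus supplies candidates, whose embryos may be perfectly normal.

To remove the second period, measure before germination. However, even wild type only begins resisting dye near mid torpedo, so measuring too soon erases the contrast. Together, these constraints select embryos that have finished expanding but have not begun drying.

Determine that age by staining wild type at intervals after flowering. Retest every candidate beside wild type, matching both silique age and embryo stage. Dissect out many embryos, basket the intact ones, and give them one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, followed by five ample tap-water washes. Image them with undyed samples, noting stained fraction and coverage. Blue wild type calls for checking age and handling.

Catalogue the lines whose embryos leak. This readout is mainly visual, so validate any automated embryo score against your photographs.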